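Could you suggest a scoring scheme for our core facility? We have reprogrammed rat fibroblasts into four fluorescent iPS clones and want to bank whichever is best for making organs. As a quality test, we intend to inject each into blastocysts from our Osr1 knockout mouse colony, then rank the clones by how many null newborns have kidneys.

A ranking made at birth could give your best clone zero. Rescue takes approximately 30–40% rat contribution in the tail, and those fetuses seem to be lost by about E14.5.

Score every clone at E13.5 instead. Record viability, genotype and kidney count, and run dissociated tails through a cytometer. Graph counts against rat percentage among live nulls, clone by clone, since the cutoff is poorly established across lines. A clone that never reaches that range remains untested for kidney formation. Compare differentiation after growing the rudiments on filters for five to seven days.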